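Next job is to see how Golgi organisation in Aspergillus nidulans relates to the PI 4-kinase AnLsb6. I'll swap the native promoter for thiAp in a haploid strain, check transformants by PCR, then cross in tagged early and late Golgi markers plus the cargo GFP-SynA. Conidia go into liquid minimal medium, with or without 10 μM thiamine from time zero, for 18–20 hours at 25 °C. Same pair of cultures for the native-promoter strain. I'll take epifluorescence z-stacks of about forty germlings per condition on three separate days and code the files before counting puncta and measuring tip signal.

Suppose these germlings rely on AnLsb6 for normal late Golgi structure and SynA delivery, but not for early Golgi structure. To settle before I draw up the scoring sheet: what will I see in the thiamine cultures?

The conidia form without thiamine, so they may carry some AnLsb6, and thiAp may leak slightly. Could enough remain to hide the phenotype? That is unlikely, because repression is strong and starts before germination, and 18–20 hours allows turnover and a many-fold increase in cytoplasm to deplete inherited kinase.

With thiamine, the thiAp germlings should therefore show abnormal late Golgi labelling, probably fewer distinct puncta and more haze. GFP-SynA should lose much of its apical crescent and accumulate internally, while early Golgi puncta look normal. Both native-promoter cultures and the unrepressed thiAp culture should look essentially wild type. I'll score puncta per micrometre for each marker and the tip-to-interior SynA ratio.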